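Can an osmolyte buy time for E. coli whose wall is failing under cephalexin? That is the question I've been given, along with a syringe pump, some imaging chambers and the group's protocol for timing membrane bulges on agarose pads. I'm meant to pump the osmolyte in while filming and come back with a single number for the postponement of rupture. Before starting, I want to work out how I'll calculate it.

The usual approach is to take the familiar pad lifetime as normal and call anything beyond it protection, and its flaw is that the osmolyte gets credit for the apparatus. Simply being perfused makes bulges last longer on average. That is known for MG1655 in LB at 37°C with cephalexin at 50 μg/mL, and with any other recipe I'd still plan for a possible shift.

Some bulges come off in the stream and can then remain unbroken without swelling further, which is the likely cause. It's tempting just to turn the pump down, but there is no established rate below which the effect disappears. I need to measure what my chamber gives without the osmolyte.

First, I'll prepare two replacement syringes of the same medium, each containing cephalexin, and add osmolyte to one.

Second, I'll run matching chambers at one pump setting and swap syringes at the same point in each. The flow-only chamber goes through the whole swap even though its medium stays the same.

Third, I'll put part of that culture on a pad with the same drug and medium, without osmolyte. Comparing it with the flow-only chamber over repeat runs will show whether my setup moves the baseline. A repeatable gap disqualifies the pad as a reference.

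Fourth, I'll apply a single definition to all the movies, starting the clock when a bulge appears and stopping it at rupture.

Fifth, if the chamber times are longer, I'll try treating separation from the cell as an event of its own, recording when it happens and what share of bulges do it in each condition. Otherwise I'd be mixing the endurance of a loose bulge with the survival of a bacterium. Those shares will be reported with the lifetimes.

The single number I bring back will be the osmolyte chamber's average lifetime less the flow-only chamber's.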